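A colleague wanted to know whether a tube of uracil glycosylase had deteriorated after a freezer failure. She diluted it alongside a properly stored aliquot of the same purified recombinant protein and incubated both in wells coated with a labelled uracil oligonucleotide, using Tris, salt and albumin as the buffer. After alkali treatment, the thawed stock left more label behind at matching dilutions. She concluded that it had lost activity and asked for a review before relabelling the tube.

Read the thawed stock against the good aliquot's curve, as she intends. Fit retained signal to y = A·exp(−Bx) + C, calculate x = −ln[(y − C)/A]/B for readings clear of the plateau, and correct for dilution.

Weak cleavage can mislead when crude nuclear extract brings in proteins that cover scarce immobilized substrate, and competitor DNA is then needed. Both her tubes contain purified enzyme, so those proteins are absent. Her buffer is suitable and her conclusion stands. She can label the tube with the measured activity.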